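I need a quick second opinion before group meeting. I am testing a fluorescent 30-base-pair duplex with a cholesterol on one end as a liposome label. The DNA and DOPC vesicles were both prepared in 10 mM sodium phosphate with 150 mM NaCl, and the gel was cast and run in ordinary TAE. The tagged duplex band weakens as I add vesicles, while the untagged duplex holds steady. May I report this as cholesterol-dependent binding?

Yes, go ahead. False anchoring signals become a concern when divalent ions, usually the magnesium used to protect origami, hold DNA against the lipid headgroups. None of your solutions supplies those ions, so your protocol can stay as it is. Subtract background, divide each free band by the vesicle-free band, and plot one minus that ratio against lipid concentration. Reports on such gels are mixed across labs, so check yours by quantifying the untagged duplex at the top vesicle dose, and show that value beside the curve.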